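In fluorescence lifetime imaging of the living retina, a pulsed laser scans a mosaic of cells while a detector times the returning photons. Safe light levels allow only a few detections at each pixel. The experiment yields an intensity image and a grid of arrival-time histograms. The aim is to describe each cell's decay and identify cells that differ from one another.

Apart from background and instrument blur, a pixel's expected count follows a₁exp(−t/τ₁) + a₂exp(−t/τ₂), scaled by brightness. If a fraction q of photons arrives late, a histogram of N photons contains about Nq late ones, with relative noise 1/√(Nq). A small pixel kernel thus constrains the tail poorly.

To raise N without mixing cells, sum raw histograms within each complete cell, omitting its one-pixel border. The sum obeys Poisson statistics, so fit by maximum likelihood, requiring 300 photons. With a₁ + a₂ = 1, the mean is τm = a₁τ₁ + a₂τ₂.

If sparse fits undervalue the tail, pooling should lengthen τm. Expect that direction, although this cause is unconfirmed in retina and results vary across laboratories. Measure the difference on your own recordings, varying photon count and estimator, and use one method across compared groups.

Finally, different parameter combinations produce nearly identical curves, so even pooled components repeat poorly. Direct averages over photons avoid this ambiguity. Compare cells through the phasor coordinates g = ⟨cos ωt⟩ and s = ⟨sin ωt⟩, where ω is the laser's angular repetition frequency.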